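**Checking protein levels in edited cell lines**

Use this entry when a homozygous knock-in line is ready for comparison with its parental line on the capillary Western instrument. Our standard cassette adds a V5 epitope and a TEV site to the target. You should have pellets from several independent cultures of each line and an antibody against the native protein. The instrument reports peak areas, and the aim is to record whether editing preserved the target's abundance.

1. Base the comparison on cleaved protein. Small tags can smear a signal and mimic reduced abundance, and automated integration cannot establish equal detection.
2. Check that the antibody's epitope survives cleavage, so the product remains visible.
3. Omit SDS, heat and cysteine-alkylating inhibitors during lysis, because they disable TEV.
4. Prepare matched TEV and mock reactions from both lines. The parental pair should agree, excluding effects of the enzyme itself.
5. Start with 1:50 TEV to protein by mass, pH 8, 1 mM DTT and one hour at 30°C. Digest until the target loses V5 signal and gives one peak near the parental position, since leftover tag can preserve the bias.
6. Denature and run everything together. Integrate shoulders too, and normalize to loading so capillaries are comparable.
7. Compute mean knock-in area over mean parental area per treatment, with confidence intervals across cultures. Record the cleaved ratio as abundance, because only deficits surviving cleavage are likely real.
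8. Immunostain permeabilized cells as confirmation, because the supporting evidence concerns one protein on conventional blots.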